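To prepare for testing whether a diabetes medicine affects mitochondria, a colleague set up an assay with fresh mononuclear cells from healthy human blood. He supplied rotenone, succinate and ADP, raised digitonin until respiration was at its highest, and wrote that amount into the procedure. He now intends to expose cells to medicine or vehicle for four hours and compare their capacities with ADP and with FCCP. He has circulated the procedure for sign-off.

The digitonin amount needs to be chosen again before any medicine is tested. In these cells the titration he used is biphasic, and its summit corresponds to more detergent than a full assay tolerates. Expect it to hold the FCCP rate (E) beneath the ADP rate (P), even in vehicle controls. That suppression could conceal a drug effect or be mistaken for one.

Healthy mononuclear cells with saturating complex I and II substrates should give about the same value for E and P, and he should calibrate against that expectation.

He should start with vehicle-treated cells that have been through the four-hour incubation, since time after collection increases sensitivity to digitonin. Everything should finish within 24 hours of the draw. Each 2 mL chamber needs at least 10 million cells and just one dose below his peak, such as 2, 3, 4, 5 or 6 µg/million cells.

Digitonin goes in together with pyruvate and malate. About 15 minutes later, ADP, glutamate and succinate establish P. FCCP then establishes E, in increments small enough to avoid overshooting. Oligomycin is best left out because it can depress E too. Whatever consumption survives rotenone and antimycin A is taken off both values.

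He should then plot both corrected rates against dose and select the point where they are closest while still high. Below that point, unopened cells exclude ADP and P is underestimated. Above it, E gives way first and P follows, so agreement between two diminished rates is unacceptable.

The answer usually lies between 3 and 6 µg/million cells, but support for that range is narrow, and he should verify it with his own donors and each lot. During testing, he should flag E/P or P/E below 0.8 and disclose exclusions. Because a medicine could truly limit phosphorylation, treated samples with unusual ratios should be rerun at adjacent doses without forcing them to 1.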